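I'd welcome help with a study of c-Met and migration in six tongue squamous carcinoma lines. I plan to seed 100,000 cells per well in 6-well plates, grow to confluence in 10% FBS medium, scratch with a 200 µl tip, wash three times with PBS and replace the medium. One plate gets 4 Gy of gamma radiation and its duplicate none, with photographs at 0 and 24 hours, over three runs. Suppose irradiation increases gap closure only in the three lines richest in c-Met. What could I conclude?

Your scratch can fill by division as well as movement, so it helps to compare their rates. As rough estimates, the tip leaves a 600–900 µm gap, and edges advancing at 5–15 µm per hour cover 240–720 µm in a day. With doubling times of around 24–40 hours, slower at confluence, division in 10% FBS could contribute appreciably.

However, you are comparing each line with its own unirradiated duplicate. A 4 Gy dose typically delays division for several hours or more, so irradiated wells should gain fewer cells. To explain extra closure, radiation would have to speed division substantially within a day, which is unlikely. Proliferation should, if anything, make you understate the migration effect. Most radiation-induced death comes later, although marked arrest or detachment could hide a small response.

The other consideration is running out of gap. A line advancing at 20 µm per hour would close it in roughly 15–23 hours, concealing any stimulation. That cannot create your three positive results, and your photographs will show whether it affects the other three. Only if their controls have closed would you need an earlier time point.

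You could reasonably conclude that 4 Gy increases closure, most likely through migration, in the three c-Met-rich lines, so the response tracks c-Met abundance in this panel. Six lines differ in many other ways, so showing that c-Met drives it would require inhibition or knockdown to remove the radiation-induced increase.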